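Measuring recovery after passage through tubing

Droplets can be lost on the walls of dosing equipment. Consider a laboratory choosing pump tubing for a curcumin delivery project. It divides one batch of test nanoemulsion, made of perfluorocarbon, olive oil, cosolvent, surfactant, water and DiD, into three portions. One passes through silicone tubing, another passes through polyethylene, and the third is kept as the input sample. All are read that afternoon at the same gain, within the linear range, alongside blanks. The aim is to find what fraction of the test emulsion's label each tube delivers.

Recovery follows from the ordinary signal ratio. For each tube, calculate percent recovery = 100 × (outflow − blank)/(input − blank), using well-resuspended samples of equal volume, and average over replicate passes.

Such ratios can mislead when one sample's droplets also hold a drug that changes the dye's brightness, as curcumin does to DiD even though their spectra lie far apart. Here the ingredients include no drug, and all three portions come from a single batch. They consequently share one fluorescence scale, and the tubing with the higher ratio delivers more of the label.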